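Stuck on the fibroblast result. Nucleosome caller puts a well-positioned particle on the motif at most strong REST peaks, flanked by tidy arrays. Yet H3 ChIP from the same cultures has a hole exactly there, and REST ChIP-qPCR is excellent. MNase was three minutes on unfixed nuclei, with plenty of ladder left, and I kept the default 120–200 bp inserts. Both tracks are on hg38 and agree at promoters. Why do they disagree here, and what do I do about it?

Your particle is most likely REST and its corepressors. Light digestion of unfixed nuclei can leave such complexes protecting about 122–137 bp, inside your 120–200 bp window, and the caller cannot tell what did the protecting. A fragile nucleosome is less likely given the H3 hole. Footprint sizes and histone content differ between protocols, so check yours.

1. Replot all inserts as length against midpoint around oriented motifs. Shorter, variable fragments converging on the motif favour REST, while a tight 147 bp cluster suggests a nucleosome. Unbound motifs control for sequence bias.
2. Profile nucleosomes using about 162–188 bp, keeping the minimum above where the central cluster fades, even though this omits 147 bp. Flanking nucleosomes retain linker, so expect arrays around a gap. Plot 122–137 bp separately.
3. Digest for 3, 10 and 20 minutes, retaining short fragments. Shrinkage to a small footprint supports REST, but disappearance fits either explanation.
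4. To settle it, immunoprecipitate H3 or H4 from light and heavier digests and compare motif and flanks by qPCR against input, since size filtering could hide a fragile nucleosome.

Meanwhile, label the central calls as MNase-protected particles, exclude them from nucleosome occupancy estimates and keep the flanking arrays.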